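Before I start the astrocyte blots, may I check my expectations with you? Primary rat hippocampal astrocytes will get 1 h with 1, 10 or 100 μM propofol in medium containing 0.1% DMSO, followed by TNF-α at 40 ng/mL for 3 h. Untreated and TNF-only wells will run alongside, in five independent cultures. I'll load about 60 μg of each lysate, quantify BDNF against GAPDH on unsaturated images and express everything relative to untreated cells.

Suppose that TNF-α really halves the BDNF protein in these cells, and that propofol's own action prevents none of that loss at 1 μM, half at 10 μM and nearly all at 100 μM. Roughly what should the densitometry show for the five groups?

The propofol wells get 0.1% DMSO, and as described your untreated and TNF-only wells don't, so could the solvent pass for protection? That is about 14 mM for four hours at most, an exposure astrocytes generally tolerate well, and it would have to shift BDNF substantially to compete with a twofold loss. It is also identical at all three doses, so it couldn't create a graded rescue, and any sizeable solvent effect would separate the 1 μM group from TNF alone. I wouldn't expect it to change your numbers.

With untreated cells set to 1.0, TNF-α alone should read about 0.5. Adding 1 μM propofol leaves that at about 0.5, 10 μM prevents half the loss and gives about 0.75, and 100 μM gives roughly 0.95 to 1.0. GAPDH should be similar across lanes.

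Individual cultures might scatter by roughly 10 to 20%, so neighbouring doses may overlap on a single blot, but the means of five should show BDNF climbing back to nearly the untreated level.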